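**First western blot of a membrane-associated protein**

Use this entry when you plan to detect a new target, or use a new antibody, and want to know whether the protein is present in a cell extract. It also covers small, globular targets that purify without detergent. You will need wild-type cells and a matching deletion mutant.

1. Keep both extracts cold with protease inhibitors, because unheated samples can degrade.
2. Add SDS buffer and boil only half of each. Boiling erases the *Helicobacter pylori* ComFC signal with one antibody, so other targets need checking.
3. Promptly load equal amounts on one gel for a fair comparison.
4. Find the band missing from the mutant, since unboiled mobility can mislead. Finding none is inconclusive.
5. Work unboiled if heat diminishes that band. Otherwise, keep boiling, which helps inactivate proteases.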